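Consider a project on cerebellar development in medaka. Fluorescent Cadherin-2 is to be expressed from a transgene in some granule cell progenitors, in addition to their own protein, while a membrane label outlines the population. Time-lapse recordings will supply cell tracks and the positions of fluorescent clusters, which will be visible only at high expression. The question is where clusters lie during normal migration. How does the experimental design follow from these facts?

Begin with the source of the signal. Brightness rises with the amount of introduced protein, so selecting measurable cells selects those most exposed to its effects. Their movies describe normal migration only if that protein is tolerated in quantity.

Next consider what the protein does. A classical cadherin grips other cells with its ectodomain and attaches to the cytoskeleton with its tail. Removing the grip might seem sufficient, but in zebrafish the resulting tail-bearing protein is a dominant negative, and granule cells rich in it fail to join chains.

Zebrafish cells do tolerate a form missing both EC2–EC4 and the tail. Severing both connections could be why, although the two constructs also differ in their ectodomain deletions, which could be responsible instead. With neither deletion established as sufficient, the design must include both. And since the tolerance is known from zebrafish, it must be tested in medaka. The steps follow.

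1. Remove EC2 through EC4, replace the tail with mCherry and preserve the rest.

2. Express the construct mosaically at the level needed for imaging, so that unaffected comparison cells can be sought in the same tissue. Heat shock around migration onset works in zebrafish.

3. Record bright cells next to non-expressers, using the dominant negative in other embryos as a disruption control.

4. Compare departure, chain formation and direction. Speed and shape cannot settle the matter, because zebrafish granule cells deprived of Cadherin-2 as migration starts remain fast and elongated while straying individually.

5. If bright cells halt or stray, try reducing expression and compare again.

6. A harmless label need not be informative, so confirm colocalization and co-immunoprecipitation with differently tagged full-length cadherin, and use the membrane label to identify surface clusters.

These checks do not establish that the reporter reproduces the native distribution. Map the clusters as reporter clusters, and do so only when the bright medaka cells travel like those around them.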